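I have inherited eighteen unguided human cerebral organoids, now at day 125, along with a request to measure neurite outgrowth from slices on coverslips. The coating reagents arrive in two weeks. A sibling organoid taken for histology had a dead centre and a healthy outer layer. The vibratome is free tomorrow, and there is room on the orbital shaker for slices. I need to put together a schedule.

Above all, I must book the vibratome for the day I plate. Cutting tomorrow would limit necrosis, but a fortnight afloat could leave me with healthy slices that will not adhere. I can live with dead centres, since they usually drop out and leave rings capable of sprouting. The organoids therefore stay whole.

Once the reagents arrive, I will put 0.1 mg/mL poly-D-lysine on the coverslips overnight, then rinse and dry them. Next morning they get Matrigel for an hour at 37°C and a saline rinse. I will embed the smaller organoids in 3% low-melt agarose and cut at 250 µm in ice-cold buffered saline. After 1–3 hours in the incubator, anything with a sound rim goes onto glass through a wide-bore tip, and I will add medium gently.

The slices should hold through feeding on day two and sprout by about day four. I will stain before measuring, because astrocytes also send out processes. The attachment deadline is poorly defined, so I would test any longer wait against same-day slices from this batch.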